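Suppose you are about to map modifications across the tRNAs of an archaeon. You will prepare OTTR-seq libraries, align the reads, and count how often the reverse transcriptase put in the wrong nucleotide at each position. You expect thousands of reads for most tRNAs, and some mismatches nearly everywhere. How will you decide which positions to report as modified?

First, measure the background separately for each of the four bases. Take well-covered positions established as unmodified, away from known modifications, and ask what fraction would pass as significant and above 5%. For significance, use mature tRNA reads and a beta model, testing each site against the 75th percentile of rates for its base.

Why bother? In these libraries, G and C positions with no known modification misincorporate more than A and U, and they often clear both hurdles. If that excess is error intrinsic to the two bases, a flat 5% rule will have you publishing noise. Deeper sequencing won't rescue you, since any site consistently above the test threshold eventually becomes significant.

Should all four backgrounds lie well under 5%, keep one cutoff. Where G and C pass clearly more often, try 10% for them and leave A and U at 5%, always requiring an adjusted p below 0.05. Report the sites that pass as high-confidence, and put the weaker significant ones in a separate table of candidates.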